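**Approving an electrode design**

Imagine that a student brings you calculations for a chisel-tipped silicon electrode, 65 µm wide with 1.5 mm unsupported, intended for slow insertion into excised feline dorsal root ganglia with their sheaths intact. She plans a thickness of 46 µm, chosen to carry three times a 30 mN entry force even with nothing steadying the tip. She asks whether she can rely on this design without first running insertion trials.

Yes, she can, because shanks this stiff enter these ganglia reliably. Her assumption corresponds to K = 2 in P = π²EI/(KL)². With E = 169 GPa, L = 1.5 mm and I = wt³/12 for her width and thickness, P is about 98 mN. That exceeds three times the upper end of the expected 10–30 mN force.

Trials are needed for thinner shanks justified only by the usual pinned-tip value, K = 0.7, which often buckle here despite severalfold margins. Her approach supplies about eight times that stiffness for the same load. Approve the design for fabrication.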